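How would you know that a protein had survived the freezer? You might add a protectant and be pleased that cloudiness stops increasing after the thaw. But halting the growth of aggregates takes far less additive than preventing them, and almost all your protein could already be insoluble.

Clearing a low bar tells you little about a high one.

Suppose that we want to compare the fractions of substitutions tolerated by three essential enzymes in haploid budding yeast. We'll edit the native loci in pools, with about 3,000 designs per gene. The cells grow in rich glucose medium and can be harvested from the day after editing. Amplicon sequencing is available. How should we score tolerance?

Any score based on finding a variant risks setting the bar low. Turning up in the reads is our steady cloudiness, while supporting division after division is our soluble protein. In E. coli, defective variants of essential genes outlast recovery, probably on spare enzyme capacity, and drop out at gene-specific rates. I suspect yeast will do likewise, making the slowest gene look undeservedly permissive.

There's no quick spin to settle it, so run a time course. After recovery and overnight expansion, keep triplicate cultures growing exponentially, carrying about 1,000 edited cells per variant. Sequence at 0, 5, 10 and 15 generations, and plot the fraction missing. Fifteen is only a starting guess borrowed from bacteria. Score all three genes together, once every yeast curve has flattened.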